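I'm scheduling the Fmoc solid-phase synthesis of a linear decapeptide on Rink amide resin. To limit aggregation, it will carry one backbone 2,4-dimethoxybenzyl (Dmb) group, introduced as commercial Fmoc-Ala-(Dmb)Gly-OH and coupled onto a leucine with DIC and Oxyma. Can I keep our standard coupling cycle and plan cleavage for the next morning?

Best answer: People usually worry about acylating the hindered Dmb nitrogen, but your dipeptide comes with that bond already made.

You do have a bulky group on the nitrogen next to an electrophile, which matters when it leaves the incoming partner too little room. In syringolin-type phosphonate ring closures, Dmb on the amide beside the aldehyde can prevent cyclization, probably sterically. There it belongs on the lysine ε-nitrogen, installed by reductive amination before phosphonoacetylation.

Your electrophile, however, is an activated glycine with no side chain, undergoing ordinary peptide coupling. Dmb-glycine dipeptides are established reagents for precisely those conditions. Leave Dmb where it is, run the standard cycle and cleave the next morning.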